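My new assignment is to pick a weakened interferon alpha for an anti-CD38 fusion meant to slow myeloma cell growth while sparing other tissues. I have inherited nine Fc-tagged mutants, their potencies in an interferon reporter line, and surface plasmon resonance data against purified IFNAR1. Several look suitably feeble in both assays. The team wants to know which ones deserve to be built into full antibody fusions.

A cytokine can bind one purified receptor chain badly and still hold on to cells through the other. Here IFNAR2 could keep my feeble mutants attached. Since the antibody mainly contributes attachment, those mutants might stay feeble after targeting, and healthy cells could soak them up too.

I therefore need whole-cell binding curves before adding any anti-CD38. I'll stain cells carrying both chains with each mutant and wild type, starting at 10 pM to 1 µM, detect the Fc by flow, and subtract the signal from receptor-knockout cells. I want mutants that have lost most of their binding but still signal at the top doses.

For those, I'll measure EC50(irrelevant fusion) / EC50(anti-CD38 fusion). A useful candidate gives a large ratio that falls with free blocking antibody and drops to about one on CD38-negative cells.

I am borrowing this logic from limited IL-12 evidence, and interferon may differ. Including one weak mutant that still stains normally will let me check, since its ratio should be near one.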